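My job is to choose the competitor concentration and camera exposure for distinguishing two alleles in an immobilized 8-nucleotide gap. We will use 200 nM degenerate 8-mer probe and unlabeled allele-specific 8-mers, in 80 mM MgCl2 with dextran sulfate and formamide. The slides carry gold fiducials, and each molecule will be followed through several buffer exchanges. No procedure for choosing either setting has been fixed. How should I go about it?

Drift between exchanges is the obvious worry, but the fiducials will let me register the movies. What needs more thought is that I am choosing a time resolution while also adding a rival for the binding site. The two choices are independent only if the rival waits for vacancies. If it can also interfere with a partly detached occupant, adding more will make the events briefer.

So an exposure suited to my probe alone might be too slow once the matched 8-mer is present. I would miss short events, mistake their absence for blocking, and predict the contrast at other concentrations from the wrong model.

A complementary oligo at 100–600 nM can markedly cut dwell in a gap like this, despite having no toehold. Fraying and crowding may help it invade, but that is unproven. Other groups get mixed results, so I will look for myself.

On targets of known allele, I will run matched and single-mismatch competitors separately at 0, 100, 200, 400 and 600 nM, the last being the threefold excess that makes a sensible starting choice. I will fit dwell at every point and count events separately, expecting dwell to drop along with localizations. I will repeat the top concentration with shorter exposures, then remove competitor to check for site loss. Finally, I will take the concentration with the best matched-to-mismatched contrast in localizations per molecule, and set the exposure from the dwell measured at that concentration.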